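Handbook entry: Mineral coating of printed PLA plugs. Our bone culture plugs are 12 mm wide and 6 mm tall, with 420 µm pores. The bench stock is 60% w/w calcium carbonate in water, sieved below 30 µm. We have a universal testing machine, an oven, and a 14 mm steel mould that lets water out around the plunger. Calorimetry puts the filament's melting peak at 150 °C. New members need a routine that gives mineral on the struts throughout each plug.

1. Crush a spare plug and choose a force below yield, so that pressing preserves the lattice.
2. Weigh a dry plug, load it and cover it with slurry.
3. **Press in displacement control at 100–200 mm/min straight to that force, then stop.** This setting matters most. A routine 1–5 mm/min reaches the same load but leaves little coating, even with pores this wide. Slow travel probably lets water drain until the slurry is too stiff to enter.
4. Rehearse the stroke on a spare before running a batch. If it overshoots, lower the stop trigger, because slowing down can cost uptake.
5. Heat at 155 °C for 45 minutes to embed the particles. Leave the packed powder in place to support the struts, and avoid longer heating, which narrows the pores.
6. Cool, sonicate in water for 30 minutes to remove loose powder, and dry.
7. Divide mass gained by final mass, expecting roughly 6–8%. Section one plug, since weighing cannot locate the mineral.

The speed guidance is preliminary. Confirm it by varying only speed and seeing where mass gain levels off.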